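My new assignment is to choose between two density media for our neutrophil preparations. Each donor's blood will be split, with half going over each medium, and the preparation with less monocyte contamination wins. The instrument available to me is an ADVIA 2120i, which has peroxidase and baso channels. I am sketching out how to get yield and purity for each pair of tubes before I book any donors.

This model also classifies by myeloperoxidase, which neutrophils release during separation. Weakly stained neutrophils can register as monocytes, so I could reject the cleaner medium merely because it causes more release. Pairing by donor will not cancel that.

I will use the unaffected nuclear baso channel for total concentration, multiplying by suspension volume for total yield. Purity will come from flow cytometry with lineage markers, and neutrophil yield will be total yield times the neutrophil fraction. Comparing flow with the printouts will show me how much drift this instrument actually suffers.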